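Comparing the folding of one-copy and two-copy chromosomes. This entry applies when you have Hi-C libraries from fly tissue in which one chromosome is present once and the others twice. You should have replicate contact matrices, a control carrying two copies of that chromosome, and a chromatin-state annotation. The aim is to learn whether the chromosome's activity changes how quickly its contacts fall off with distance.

1. Downsample raw cis counts to equal coverage and balance each chromosome separately, omitting the first two diagonals. This equalizes depth, but the single chromosome still lacks a paired homolog.
2. Fit log P = a + b log s, where P is median contact at separation s, initially over 50–375 kb with 25 kb bins. Compare b across autosomes, controls and replicates to establish ordinary variation.
3. Simulate state-labelled polymers twice, first with homologs tethered, then apart and untethered, keeping states identical. Let the chains refold and fit both slopes. This is the essential control, because unpairing alone predicts shallower decay, probably through greater flexibility. Merely subtracting inter-homolog reads predicts steeper decay and gets the direction wrong.
4. Split measured and simulated curves by state. Unpairing should shift all states similarly, whereas active chromatin decays slowly even when paired. A shift that includes inactive chromatin is therefore consistent with lost pairing.
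5. Report the pairing share as provisional, since it rests on one whole-chromosome model and flexibility was not measured. Vary the tethering to check its stability.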